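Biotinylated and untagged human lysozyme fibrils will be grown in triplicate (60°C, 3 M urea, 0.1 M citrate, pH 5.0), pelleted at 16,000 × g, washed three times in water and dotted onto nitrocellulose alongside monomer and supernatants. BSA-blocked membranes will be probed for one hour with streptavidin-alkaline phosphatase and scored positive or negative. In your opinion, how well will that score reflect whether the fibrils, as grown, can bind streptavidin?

Let's ask what could make the dot disagree with the fibril in the tube. First, we pellet and resuspend three times in water, which might break or remodel it. To reverse our score, that would have to expose biotin that was entirely hidden, or remove essentially all the accessible biotin. Resuspension can shorten fibrils and loosen bundles, but the cross-beta core generally survives brief washing, and the tag is covalently attached. A fibril carries hundreds or thousands of tags, and we need only a few to be reachable. Handling could change the intensity, but is unlikely to change the category.

Next, we could be detecting leftover biotinylated monomer. If each wash leaves roughly 5% of the liquid, three washes dilute it about 8,000-fold. The blot is sensitive, so we should look at the final wash supernatant at a matched volume, which also reveals material shed during washing. A strong pellet dot beside a blank or faint wash dot would rule this out as the main source.

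Finally, lysozyme is cationic and amyloid is sticky, so the conjugate might bind without biotin. Our untagged fibrils test that directly, provided we load similar amounts and develop them together.

So we should expect the score to reflect binding ability well, most likely with biotinylated fibrils and monomer positive and untagged fibrils negative. With those controls clean, we can reasonably say that the fibrils as grown bind streptavidin. The score won't tell us what fraction of their biotins is accessible, but our yes-or-no question doesn't need that.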